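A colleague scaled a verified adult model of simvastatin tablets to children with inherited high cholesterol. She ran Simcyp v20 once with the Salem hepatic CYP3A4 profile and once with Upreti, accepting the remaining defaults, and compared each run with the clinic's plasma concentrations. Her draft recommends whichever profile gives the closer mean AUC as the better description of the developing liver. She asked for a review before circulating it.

The comparison cannot support that conclusion yet, because the intestine also differed between her runs. Version 20 couples Salem to a gut curve that starts below adult levels and leaves Upreti with a flat one. Most absorbed simvastatin is metabolised in the gut wall, so halving the activity there can nearly double AUC.

She should record the intestinal settings and then rerun both liver profiles against three explicitly entered gut curves: maturing, flat, and a copy of the hepatic Upreti parameters. CYP3A5 ontogeny should stay fixed. Exporting enzyme abundance in both organs, the fraction escaping gut metabolism and clearance by age will confirm the edits.

For AUC, Cmax and trough, she should calculate FE = predicted/observed and favour a combination with low 10^mean(|log10 FE|) and little slope of FE against age. If the better liver profile changes with the gut curve, her draft should say that these data cannot identify hepatic maturation. Using Upreti in both organs has limited, inconsistent support, so she must judge it against her own concentrations.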